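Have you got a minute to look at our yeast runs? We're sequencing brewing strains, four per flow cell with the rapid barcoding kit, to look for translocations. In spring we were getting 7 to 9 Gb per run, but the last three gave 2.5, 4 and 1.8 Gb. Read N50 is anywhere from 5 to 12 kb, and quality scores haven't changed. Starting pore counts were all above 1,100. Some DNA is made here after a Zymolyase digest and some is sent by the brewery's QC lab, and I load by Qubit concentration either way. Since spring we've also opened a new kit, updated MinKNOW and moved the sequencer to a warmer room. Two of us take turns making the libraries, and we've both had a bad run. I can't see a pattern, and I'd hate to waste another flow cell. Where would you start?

I'd start with yield per barcode in your existing runs, split by DNA source. My first suspect is extract quality, since Qubit misses contaminants that inhibit tagmentation.

1. If one source or the dilute extracts lag, ask whether the extraction changed. Clean with 1× AMPure, elute in Tris and requantify.
2. If all barcodes fell together, compare pore activity with spring. Many empty pores suggest a weak library, so test the new kit with lambda. Rapid pore loss suggests dirty DNA, so clean it up, wash the flow cell and reload.
3. Check the temperature traces, and move the sequencer if it runs above target. MinKNOW is least likely, but confirm run duration.

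Before using a fresh flow cell, run a good spring extract beside cleaned and untreated recent DNA on a washed one.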